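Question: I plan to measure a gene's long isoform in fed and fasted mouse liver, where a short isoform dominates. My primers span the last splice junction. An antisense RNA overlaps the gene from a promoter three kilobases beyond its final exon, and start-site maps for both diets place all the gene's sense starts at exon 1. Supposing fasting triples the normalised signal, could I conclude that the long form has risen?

Answer: You're letting one feature stand for an identity, which fails whenever something else shares the feature. Pink colour, for instance, overcounts infected root nodules in hormone-treated chickpeas, because uninfected swellings turn pink too. The RNA version occurs in mouse cardiac triadin, where an internal antisense promoter also makes a sense RNA that splices onto the 3′ exons, forcing the forward primer upstream of that promoter.

That requires a second start ahead of the amplified exons. Your antisense promoter lies past the end of the gene, so any sense RNA from it would travel away from your primers, and your maps show no internal start.

So yes, given consistent biological replicates, conclude that mRNA extending to the long form's last junction has roughly tripled. Keep your primers and analyse the data as usual.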